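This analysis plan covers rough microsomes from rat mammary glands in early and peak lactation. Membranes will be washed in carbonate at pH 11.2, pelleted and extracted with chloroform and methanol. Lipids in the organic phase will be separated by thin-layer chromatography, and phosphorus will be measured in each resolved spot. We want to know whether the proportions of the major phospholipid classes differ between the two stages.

Each reading arises from lipid that enters the organic phase, migrates with its class and yields phosphate on digestion. A contaminant must follow that same route to contribute.

Carbonate does leave a little luminal β-casein with rat mammary membranes. That matters when a protein's retention is taken as evidence of membrane binding, and such questions call for a pH 7.4 saponin extraction with checks for cargo release. Our measurement is made on separated lipids. Although casein is phosphorylated, solvent partitioning and chromatography exclude it from the spots being assayed.

We will identify spots against lipid standards, subtract a silica blank and convert absorbance to moles of phosphorus with a standard curve. Each class will be expressed as 100 times its phosphorus divided by the total across all measured classes. Technical replicates will be averaged within each dam, and differences between stages will be reported with confidence intervals, using the dam as the experimental unit. Pellet protein enters none of these calculations. All samples will therefore receive the standard carbonate wash.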